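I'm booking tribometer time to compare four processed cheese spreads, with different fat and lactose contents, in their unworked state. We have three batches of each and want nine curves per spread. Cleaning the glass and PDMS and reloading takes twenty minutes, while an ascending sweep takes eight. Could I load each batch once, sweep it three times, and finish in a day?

Before counting hours, ask whether three passes over one specimen measure the same thing. They do only if each pass leaves it as it was. Otherwise they are successive stages of a treatment, and their mean describes none of those stages properly.

Sliding appears to break these emulsions, probably leaving a film of fat that lowers the boundary peak on subsequent passes. The loss depends on the recipe, so it won't cancel between your spreads. Your nine curves would include only three close to the unworked product, and the other six could hide the differences you are after.

Count only the first sweep of a fresh aliquot towards the representative Stribeck curve. For nine curves, take three aliquots from every batch, making 36 loadings overall. Rest them equally, without running-in, and still sweep each three times. At 44 minutes per loading, that is about 26 hours plus resting, so book at least four days. Average each sweep number separately, report the standard deviation across batches, and use the second and third sweeps to judge which spreads survive shearing.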